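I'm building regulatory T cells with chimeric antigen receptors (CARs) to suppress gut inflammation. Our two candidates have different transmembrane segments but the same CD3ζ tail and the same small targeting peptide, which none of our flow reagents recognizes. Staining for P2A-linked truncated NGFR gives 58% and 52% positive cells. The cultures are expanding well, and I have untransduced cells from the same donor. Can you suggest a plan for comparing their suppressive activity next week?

Use this week to confirm that both products contain CAR protein. NGFR can stain well when its partner receptor is nearly absent, and this can affect just one of two similar vectors. Equal NGFR-positive counts would then make a sound design appear unable to suppress. There is no reliable estimate of how common this is.

Collect about five million cells from each product and the untransduced culture, then wash and lyse them. Run a reducing western with equal protein per lane, using an antibody to the CD3ζ cytoplasmic tail at around 0.2 µg/mL. All lanes should contain the native chain near 16 kDa. Your receptor is the larger band confined to transduced samples.

Without saturating the image, calculate CAR intensity ÷ loading-control intensity ÷ NGFR-positive fraction. This is only an approximate measure, and it includes receptor inside the cell.

If the candidates are similar, dilute both to a common NGFR percentage with untransduced cells and set suppression ratios from NGFR-positive counts. If one has very little CAR, postpone the comparison, sequence its vector and test a version lacking NGFR. Raising its cell dose would not make the assay fair.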